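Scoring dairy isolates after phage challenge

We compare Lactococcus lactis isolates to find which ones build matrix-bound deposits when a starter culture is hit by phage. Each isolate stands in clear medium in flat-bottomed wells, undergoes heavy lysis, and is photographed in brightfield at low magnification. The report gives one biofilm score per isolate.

A quick total of dark pixels could name a weak matrix producer as the heaviest biofilm former, because lysis can drive such cells into large clumps that need no matrix.

1. Include a derivative lacking essential matrix synthesis genes, both infected and uninfected, for the entire incubation. Its infected wells display the false positives, which blanks may never show. Redundant matrices may require multiple deletions.
2. Process all photographs with identical settings, and compare its objects with a known producer's colonies over time. The effect has a narrow evidence base in another species, so filter only if clumps appear.
3. Cap object area below the clumps and above mature colonies, using one cap throughout. A minimum size alone would keep the clumps. Use a matrix label for continuous films or overlapping sizes, which area cannot resolve.
4. Score the summed inverted intensity of accepted objects. Log clumps separately, as they are also a phenotype.
5. Test reserved wells and nearby caps to ensure that the null stays near zero and true colonies remain. Confirm the isolate order by staining, since tuning alone proves nothing.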